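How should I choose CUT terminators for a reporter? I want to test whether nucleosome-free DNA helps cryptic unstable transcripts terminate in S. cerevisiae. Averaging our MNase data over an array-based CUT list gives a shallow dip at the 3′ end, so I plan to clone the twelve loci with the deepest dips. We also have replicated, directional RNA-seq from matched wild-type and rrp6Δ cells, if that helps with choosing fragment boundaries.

Use that RNA-seq to check that each listed locus is actually stabilised in rrp6Δ before you rank anything. Stable transcripts have depleted 3′ ends, so choosing the deepest dips could enrich for misclassified entries. You might spend months studying terminators from the wrong class.

Express coverage per ten million mapped reads and average within genotype. Add one to both tracks, then divide mutant by wild type base by base. Keep loci that stay around twofold or higher, and try neighbouring thresholds too. Set aside the others, remembering that low coverage is inconclusive.

Now redraw your plot for the whole list, the keepers and the remainder, using unscaled 500 bp windows at each end, with mRNAs and stable noncoding RNAs for reference. If the dip sits mostly in the remainder, it gives no support to your hypothesis about CUTs. If the keepers retain it, look at adjacent genes and MNase bias.

Clone only from the keepers, checking boundaries against independently mapped 3′ ends. Ragged termination can flatten an average, so individual loci may still deserve testing.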